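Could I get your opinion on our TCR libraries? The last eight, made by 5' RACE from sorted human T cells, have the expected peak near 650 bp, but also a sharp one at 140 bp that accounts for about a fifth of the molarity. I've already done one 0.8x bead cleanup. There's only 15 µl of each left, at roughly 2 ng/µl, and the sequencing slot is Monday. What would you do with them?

I'd pool them and do one more cleanup on the pool. The 140 bp peak is almost certainly adapter or primer dimer, and because short fragments cluster preferentially, a fifth of the molarity could take well over a fifth of your reads.

You have enough material, since 2 ng/µl at 650 bp is roughly 4.5 nM. Assuming they're already indexed, combine about half of each library, balanced on the 650 bp peak alone, and keep the rest as insurance. The larger volume also makes the bead ratio more accurate.

Use 0.7x beads, wash twice with fresh 80% ethanol, avoid overdrying, and elute in about 20 µl. At 60 to 80% recovery, you should have around 8 to 11 nM, but check the facility's minimum volume. Rerun the trace before Monday, aiming for dimer below about 1%, particularly on a patterned flow cell, and quantify by qPCR if you can.

If the peak persists, repeat the beads once, or use a Pippin or gel cut wide enough to keep the whole library peak, accepting a greater loss. Reamplify only if you end up short, using three or four cycles after the dimer is gone.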